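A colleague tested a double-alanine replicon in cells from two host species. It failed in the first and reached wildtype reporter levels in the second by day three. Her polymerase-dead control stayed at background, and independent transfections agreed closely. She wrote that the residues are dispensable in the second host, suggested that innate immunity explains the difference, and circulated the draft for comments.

The draft assumes that the signal came from mutant RNA, and nothing in it tests this. Wildtype revertants can overtake a non-spreading replicon in three days in one host while failing to do so in another. Her dead control never replicates, so it cannot show this, and her repeats could all reflect the same selection.

She should set immunity aside and sequence her input alongside early and late RNA from the second host. That requires DNA removal, RT-PCR over both codons, and a control omitting reverse transcriptase. The samples should hold clearly more replicon RNA than the dead control, or leftover input may mislead her. She should then open the chromatograms and express each wildtype peak as a share of the summed heights at that position.

If that share grows, the residues matter in both hosts. She should report reversion, after repeating from a fresh, verified clone to address contamination. If the alanines hold, "dispensable" still needs normal early kinetics and full-length sequencing that shows no compensatory change.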